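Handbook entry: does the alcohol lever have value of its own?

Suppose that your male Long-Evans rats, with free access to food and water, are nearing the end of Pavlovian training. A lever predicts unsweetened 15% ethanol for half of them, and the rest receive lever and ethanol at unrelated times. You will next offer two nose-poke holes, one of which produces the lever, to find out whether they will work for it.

1. Identify the sign-trackers, which engage the lever during training, because only they develop a preference for the active hole.
2. Book about four daily tests without ethanol. The first can miss the preference, even after brief habituation to the holes, and only some later sessions show it.
3. Compare active minus inactive pokes between groups, since the preference requires pairing. Preselect comparisons and correct for their number.
4. Plot that difference daily, with sign-trackers separate, because results vary between labs.
5. If day one shows nothing, complete all four before judging.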